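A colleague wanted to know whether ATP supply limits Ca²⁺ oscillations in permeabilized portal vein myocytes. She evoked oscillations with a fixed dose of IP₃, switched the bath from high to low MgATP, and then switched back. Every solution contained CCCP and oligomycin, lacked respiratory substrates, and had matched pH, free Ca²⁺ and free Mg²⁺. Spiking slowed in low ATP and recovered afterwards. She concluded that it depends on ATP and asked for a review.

Her conclusion is sound. Oligomycin deserves a second look when its inhibition of spiking is offered as the evidence for ATP loss. In coupled, respiring mitochondria, blocking the synthase leaves the respiratory chain reduced, and the resulting reactive oxygen species (ROS) can suppress oscillations themselves. Laboratories differ on this effect, so anyone relying on that design should measure ROS and test each drug with a mitochondrial antioxidant.

Here, however, both drugs were present throughout, and the mitochondria were uncoupled and unfed. There was no proton gradient for oligomycin to build up, and drug exposure was identical during fast and slow spiking. She changed ATP directly, so an antioxidant series is unnecessary.

She should finish the analysis as planned. For each cell, she can calculate inhibition as 1 − (frequency in low ATP)/(frequency in high ATP), average the cells within each animal, and report the mean across animals with its confidence interval. Showing the recovery alongside it will answer concerns about rundown.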